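A metabolomics researcher naturally assumes that the molecule carrying a drug's effect will build up in treated cells. It can actually fall, possibly because the cells export it, so a shortlist of the largest increases misses it.

Immunologists meet a similar difficulty when they dye newly made mitochondrial protein in T cells. During a warm wash, the cells keep sending it to lysosomes, and those that clear it fastest seem to make least. Neither measurement separates what is produced from what remains.

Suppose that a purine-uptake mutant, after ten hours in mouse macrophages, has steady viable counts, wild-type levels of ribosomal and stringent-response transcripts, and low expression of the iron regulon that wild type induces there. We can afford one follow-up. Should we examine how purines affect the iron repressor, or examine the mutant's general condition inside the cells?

Choosing the repressor means trusting an inventory as evidence of ongoing work, although inventories also depend on what leaves.

| Case | Observed | Inferred |
|---|---|---|
| Metabolite | Cellular level | Production |
| T cell | Remaining dye | Synthesis |
| Mutant | Ribosomal share of RNA | Active gene expression |

The first may understate activity, and the second does. The third could overstate it, since shares can survive an overall shutdown. A dormant mutant would then suggest a link between purines and iron that doesn't exist.

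Take the second option, because normal housekeeping and starvation transcripts leave open a general inability to induce genes. Put an anhydrotetracycline-inducible reporter in both strains. Give two-hour pulses of 300 ng/mL, or vehicle, at one and ten hours, and score the responding fraction. An early response lost in viable mutants, but retained in wild type, indicates quiescence. Turn to the repressor if the late response survives.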